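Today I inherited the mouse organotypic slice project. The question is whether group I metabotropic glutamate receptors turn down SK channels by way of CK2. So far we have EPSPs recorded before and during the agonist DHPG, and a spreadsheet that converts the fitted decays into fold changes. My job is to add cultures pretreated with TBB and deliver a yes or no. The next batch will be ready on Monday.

What would a fold change near 1 in TBB tell me? The pathway might be blocked, or the EPSP might already be too slow to lengthen much. TBB can prolong decay even with SK channels silenced by apamin, and the spreadsheet would divide that shift away. I need to see whether DHPG still reduces the current.

I'll give sister cultures an hour in vehicle, 10 μM TBB, 10 μM TMCB or 200 nM Go6976, the last to cover PKC. Then I'll use perforated-patch voltage clamp, with 1 μM TTX and 10 μM XE-991 in the bath. A 100 ms pulse from −50 to +10 mV will give me a tail to follow through baseline, DHPG and finally 100 nM apamin. Each cell yields F = (I_DHPG − I_apamin)/(I_baseline − I_apamin). If CK2 is needed, both its inhibitors should lift F from the vehicle value toward 1. I'll put confidence intervals on those differences.

Published findings are mixed, and some receptors really do use CK2. I'll check whether TBB alone slows decay in these cultures with a 30-minute wash-in, repeated in apamin.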